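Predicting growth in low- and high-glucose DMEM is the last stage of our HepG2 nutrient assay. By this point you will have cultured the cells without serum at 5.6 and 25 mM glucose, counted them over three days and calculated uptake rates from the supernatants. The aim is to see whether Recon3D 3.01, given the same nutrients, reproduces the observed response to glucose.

1. **Match the dish.** Allow only DMEM components and oxygen in, disable sinks and demands, and leave secretion unchanged. Expect no growth yet at either concentration, because membrane synthesis needs three Rtotal placeholders that the model cannot make.
2. **Keep the triglyceride sink off.** Opening it rescues growth with fictitious carbon and energy, which compromises the glucose comparison.
3. **Build the missing route.** In the cytosol, reversibly pool one molecule each of palmitoyl-, stearoyl-, oleoyl- and octadecadienoyl-CoA into four of Rtotal-CoA. Add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. This unblocks lysophosphatidic acid and the phospholipids downstream.
4. **Record the ratio as assumed.** Measured composition is preferable, provided CoA still balances.
5. **Probe the donors with temporary demands.** A single failure stops the route. Check the octadecadienoyl isomer first, since HepG2 cells cannot make linoleate.
6. **Test the model fed and starved.** It should make phospholipids and grow on DMEM. Any ATP or carbon made with uptake closed signals an imbalance.
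7. **Run both conditions with measured uptake.** Bounds based on concentration divided by time can overstate the glucose effect. Treat lipid fluxes as untested.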